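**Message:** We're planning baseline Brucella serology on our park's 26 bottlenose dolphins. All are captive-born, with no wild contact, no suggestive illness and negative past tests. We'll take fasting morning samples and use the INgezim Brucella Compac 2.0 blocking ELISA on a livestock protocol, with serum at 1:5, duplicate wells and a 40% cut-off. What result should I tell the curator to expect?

**Reply:** Your forecast depends on the test as well as the animals, because it infers antibody from a reaction failing to happen, and its settings come from other species. A reaction can be held back for many reasons. Change the source of the sample, and reasons that were once negligible may be enough to make a positive.

Your dolphins' history says they should all be negative. Their serum at that strength, though, can keep the kit's antibody from binding, probably by cross-reaction or nonspecific effects. Expect about six positives, give or take a few. Duplicates won't expose them, as both wells hold the same serum, and the curator may believe that Brucella has entered the park.

Change the final dilution to 1:20 by putting 5 µL serum and 95 µL diluent in each well, with the cut-off unchanged. At 1:10 you might still see a couple of false alarms. At 1:40 the test begins to overlook infected dolphins, so a clean sheet would mean less. The support for 1:20 is still limited, so record it as provisional and include culture-confirmed dolphin serum if you can get it. On that protocol, tell the curator that you expect no positives.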